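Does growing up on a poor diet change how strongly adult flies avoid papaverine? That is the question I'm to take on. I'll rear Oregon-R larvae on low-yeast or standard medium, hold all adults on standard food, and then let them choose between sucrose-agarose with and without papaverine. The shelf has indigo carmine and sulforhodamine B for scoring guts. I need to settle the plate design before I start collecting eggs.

Everything rests on a papaverine meal leaving a color I can see. Food with papaverine in it appears to make indigo carmine less visible over time, so my habit of reversing the dyes on half the plates could work against me.

Say the low-yeast adults are more willing to try both foods. If the blue in the papaverine food were lost, those mixed feeders would look purely red, and I'd record them as eating only sucrose. Any that ate papaverine alone would go down as nonfeeders. A real diet effect could shrink, or look like a change in appetite. Adding an equal number of unaffected plates would still leave half the error.

So my procedure will be as follows.

1. I'll prepare a base of 200 mM sucrose and 0.75% agarose.
2. The bitter portion gets 2 mM papaverine hydrochloride and 0.5 mg/mL sulforhodamine B. The plain portion gets 0.25 mg/mL indigo carmine. That holds for all test plates.
3. I'll also pour plates with red and blue sucrose and no papaverine, for flies from each diet.
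4. Age-matched adults from both diets will feed in the same sessions, for two hours at 25°C with the lights off.
5. After freezing them, I'll dissect the abdomens and tally blue, red, both and neither, with the diet labels hidden.
6. Each plate yields one index, (blue − red)/(blue + red + both), and I'll record the unfed fraction separately.

The price is that a dislike of the red dye would look like a dislike of papaverine. This weighs more on absolute avoidance than on the gap between two groups handled identically, and step 3 gives me an estimate for each group. I'll make the difference between diets my main result and show the dye-only scores beside it.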